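A fly geneticist would naturally assume that sibling larvae are interchangeable. Yet patches of slow-growing Minute cells cover less of the developing wing in males than in females, for unknown reasons. A treated group that happens to be mostly female can therefore appear to have been rescued.

An analyst might likewise trust the even-looking plasma zone on a glass-fiber blood separation strip. Protein recovery is highest beside the red cells, also without explanation, so cutting there inflates a donor's result. In both cases, a difference in what was picked gets credited to the groups being compared.

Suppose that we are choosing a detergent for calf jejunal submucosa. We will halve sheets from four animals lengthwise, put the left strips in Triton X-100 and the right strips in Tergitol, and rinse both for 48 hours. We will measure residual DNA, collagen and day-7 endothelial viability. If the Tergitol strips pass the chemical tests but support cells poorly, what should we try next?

Each detergent has its own side of the gut, just as a fly treatment might have its own sex, or a donor their own stretch of strip. Whatever distinguishes the sides enters the result, and a good detergent could be rejected for receiving poor tissue.

In pig jejunum, smooth and wrinkled regions lie side by side, and day-7 viability is roughly 40 points higher on smooth tissue. That can reverse a detergent ranking, although DNA, collagen and histology give no warning. In calves this is only a suspicion, so test it before changing the chemistry. The plasma analyst can normalise to total protein, but we have no such correction and must repeat the comparison.

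1. Inspect and photograph fresh sheets after removing the serosa.
2. Separate smooth from wrinkled tissue. If neither is distinct, label the sides.
3. Divide each region or side from every calf between both detergents at random.
4. Compare regions under the same detergent at day 7 to see whether they differ.
5. Rank the detergents within each region, using calves as replicates.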